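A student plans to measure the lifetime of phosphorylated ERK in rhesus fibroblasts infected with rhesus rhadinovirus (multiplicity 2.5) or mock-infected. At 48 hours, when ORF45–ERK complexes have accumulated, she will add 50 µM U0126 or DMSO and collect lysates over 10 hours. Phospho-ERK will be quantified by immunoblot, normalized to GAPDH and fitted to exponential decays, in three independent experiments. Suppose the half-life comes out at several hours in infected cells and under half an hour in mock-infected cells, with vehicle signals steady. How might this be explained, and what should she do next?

U0126 inhibits MEK and so stops new ERK phosphorylation. The subsequent decay reports how quickly existing phospho-ERK is removed, mainly by phosphatases. Steady vehicle signals show that the decline depends on the drug, and the half-lives indicate that removal is several-fold to tenfold or more slower in infected cells.

Since ERK signalling supports viral gene expression, might U0126 deplete ORF45 during the chase? It is added at 48 hours, after the complexes have accumulated, so it cannot prevent their formation. Any later loss of a protective protein would also speed decay in infected cells, bringing them closer to mock. That could make several hours an underestimate, but it could not create the difference.

The natural explanation is that phospho-ERK bound to ORF45 is shielded from phosphatases, whereas free phospho-ERK is rapidly dephosphorylated. Infection changes many things, so the specific role of ORF45 is the next question. She should immunoprecipitate ORF45 during the chase and blot bound and unbound fractions for phospho-ERK and total ERK, expecting phosphorylation to persist in the bound pool. She should then repeat the chase in uninfected cells expressing ORF45, an ERK-binding-defective mutant or empty vector, expecting only intact ORF45 to extend the half-life.

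Infection stabilizes phospho-ERK, most likely through protection within ORF45 complexes, and her next step is to test whether that stability requires ORF45 binding.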